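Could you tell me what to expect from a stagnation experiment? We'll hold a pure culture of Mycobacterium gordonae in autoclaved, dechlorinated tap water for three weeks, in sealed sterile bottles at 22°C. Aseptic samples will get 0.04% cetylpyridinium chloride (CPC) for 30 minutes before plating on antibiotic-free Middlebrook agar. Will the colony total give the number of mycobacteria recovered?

You'll be crediting everything that grows to one group, which inflates the answer whenever something else contributes. For that to happen here, other organisms must be present and survive the CPC. Stagnant building water can supply so many that mycobacteria make up under a tenth of isolates, against three quarters or more at cleaner taps. There, high heterotrophic counts are a warning, and strong mycobacterial qPCR is no reassurance.

Your water, however, starts sterile and receives one organism. Standing cannot multiply competitors that aren't there. Expect the colonies to be M. gordonae, count them as usual, and report CFU per litre recovered after CPC treatment.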